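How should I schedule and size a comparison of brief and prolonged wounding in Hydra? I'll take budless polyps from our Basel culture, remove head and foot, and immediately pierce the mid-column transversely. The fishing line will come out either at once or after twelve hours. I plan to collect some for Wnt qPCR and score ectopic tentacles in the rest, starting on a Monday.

Before counting replicates, ask whether your animals can finish what the early signal announces. If a later step is blocked, encouraging qPCR can lead you to scale up a comparison of zero with zero. That happens with AEP, which induces Wnt genes without making ectopic heads. Aboral wounds also disappoint unless the oral end is cut off again, probably because it inhibits them.

You have Basel, which like 105 responds, and transverse wounds with both ends removed. Those are established working conditions, so proceed normally. Injure on Monday morning, withdraw the remaining lines twelve hours later, and count on Friday, expecting more tentacles after prolonged wounding. Use the first batch's frequencies and spread for an ordinary sample-size calculation.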